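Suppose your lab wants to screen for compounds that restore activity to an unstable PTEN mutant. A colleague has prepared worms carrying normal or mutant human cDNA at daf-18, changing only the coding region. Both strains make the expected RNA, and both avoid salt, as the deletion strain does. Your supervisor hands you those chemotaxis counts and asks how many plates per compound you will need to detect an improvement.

Notice that normal PTEN also acts like the deletion. Even a drug that repaired the mutant perfectly would be invisible, however many plates you poured. With the worm's promoter and 3′ UTR on either side, transcribed PTEN can fail although one copy is capable of rescue. So rebuild both strains: native promoter, GFP::T2A, PTEN, unc-54 3′ UTR, and the selection cassette left downstream. Keep every piece, since we don't know which is responsible. Confirm that normal PTEN now separates from the null, and only then size your screen.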